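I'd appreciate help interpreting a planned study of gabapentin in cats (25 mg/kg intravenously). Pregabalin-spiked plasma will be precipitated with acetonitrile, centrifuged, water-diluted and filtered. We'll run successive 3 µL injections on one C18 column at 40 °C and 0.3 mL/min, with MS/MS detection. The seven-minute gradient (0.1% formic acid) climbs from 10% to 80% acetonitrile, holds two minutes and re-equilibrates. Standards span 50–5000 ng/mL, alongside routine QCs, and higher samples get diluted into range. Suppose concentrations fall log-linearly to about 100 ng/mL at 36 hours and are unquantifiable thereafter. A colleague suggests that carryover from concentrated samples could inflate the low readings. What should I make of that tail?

Your colleague's suggestion can be sized against the concentrations involved. After a 5000 ng/mL injection, creating a 100 ng/mL reading would take 2% carryover, and inflating it by a fifth would take 0.4%. Gabapentin is small, very water-soluble and weakly retained on C18, so I would expect roughly 0.1% or less with a working needle wash, contributing at most about 5 ng/mL. Each run also passes about 2 mL through the column, including 0.6 mL during the hold, which gives it little opportunity to linger.

The exception would be an early sample injected before dilution into range. Assuming a distribution volume of roughly 0.7 L/kg, your dose gives about 35,000 ng/mL, with more immediately after injection. Carryover of 0.1% could then add about 35 ng/mL to the next run. However, that would produce an isolated high point tied to injection order. In chronological order, each late sample follows another low one, and residue would hardly reproduce a smooth decline against sampling time.

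The rate also makes sense. Falling from roughly 35,000 to 100 ng/mL takes about eight and a half half-lives, implying a half-life a little over four hours, which is reasonable for gabapentin in cats. One more half-life brings you to the 50 ng/mL limit at around 40 hours, and a 48-hour sample would contain only about 15 ng/mL.

I would read the tail as real first-order elimination that continues below your quantification limit. Keep the 36-hour point in the terminal fit, and report later samples as below that limit without entering them as zeros. Dilute the early samples before their first injection, and show your colleague a blank following the top standard, which should give less than 20% of the lowest standard's response.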